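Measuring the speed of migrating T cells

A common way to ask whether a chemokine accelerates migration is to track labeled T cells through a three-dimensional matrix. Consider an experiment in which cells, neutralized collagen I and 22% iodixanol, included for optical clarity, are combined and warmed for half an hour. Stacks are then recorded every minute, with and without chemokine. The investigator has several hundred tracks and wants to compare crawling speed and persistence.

Tracks measure crawling only if a matrix exists, and this one has probably never formed. Iodixanol reversibly blocks collagen fibril assembly at concentrations as low as 3%, so the movement may be drift. Tilt a replicate chamber before calculating anything. If it flows, repeat the experiment, gelling cells and collagen without iodixanol for 30–60 minutes at 37°C. Only then equilibrate with two or three changes of isotonic iodixanol medium, leaving the last in place. Because such soaking is unproven, verify that gels remain solid and cells healthy throughout the recording.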